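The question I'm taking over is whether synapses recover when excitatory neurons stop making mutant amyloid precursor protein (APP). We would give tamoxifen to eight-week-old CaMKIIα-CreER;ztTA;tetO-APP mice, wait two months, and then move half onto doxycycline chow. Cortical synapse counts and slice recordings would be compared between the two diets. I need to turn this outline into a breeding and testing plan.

Recovery only means something if there is APP to turn off, and the proposed cross gives no detectable human APP in young adult cortex. The trouble lies with ztTA, for reasons still unexplained, even though it is reportedly the more efficient converter with a fluorescent reporter. I could end up with matching diet groups and wrongly decide that suppression doesn't help.

My main change is therefore to use ROSA-LNL-tTA, which takes total APP to two or three times endogenous in cortex and hippocampus. Then I'll try the whole cross at small scale.

First, I'll breed mice heterozygous for all three alleles, about four to induce and four to leave uninduced, plus nontransgenic controls. I'll keep a spare, since tamoxifen may kill roughly a tenth of young adults.

Second, at eight weeks I'll inject freshly prepared tamoxifen intraperitoneally, 180 mg/kg on each of five consecutive days, and take brains 14 days after the first dose.

Third, I'll run about 30 μg of RIPA-extracted cortical protein per lane, including a known positive lysate. I'll use 6E10 at 1:3000 for human APP, Y188 at 1:5000 for total APP and anti-GAPDH at 1:5000. Each mouse's total APP/GAPDH, divided by the average nontransgenic ratio, is its fold expression.

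Fourth, I'll read the human APP lanes. If uninduced triples have a band, I'll test mice without CreER to see whether the leak needs the driver. If only the positive lysate reacts, I'll confirm genotypes and use PCR to look for stop-cassette excision. No excision sends me to the induction and the driver. Excision without protein sends me to tTA and the responder.

When the blot shows sufficient, tamoxifen-dependent APP, I'll expand the ROSA-LNL-tTA cross, measure the synaptic deficit at the end of the expression period, and assign the remaining mice to the two diets.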